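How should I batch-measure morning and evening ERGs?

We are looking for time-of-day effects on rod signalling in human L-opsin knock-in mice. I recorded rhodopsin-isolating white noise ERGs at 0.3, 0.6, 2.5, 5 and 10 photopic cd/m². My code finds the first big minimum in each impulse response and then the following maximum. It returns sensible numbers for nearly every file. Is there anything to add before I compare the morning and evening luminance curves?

Best answer: Add a polarity check ahead of the peak finder, because your top three levels may not belong on those curves.

In this strain, rhodopsin stimulation at roughly 2.5 to 10 cd/m² can produce an upside-down cone waveform, rising near 15 ms and dipping near 40 ms. It is almost as big as the directly driven cone response. The true rod N1 lies near 32 ms, so your code will accept the wrong dip without complaint. You could end up reporting a daily rhythm in "rod latency" by comparing different components.

Here is what I would do for each time of day.

1. Collect two rhodopsin and two L-opsin runs per level at matched mean chromaticity, plus a steady-background run.
2. Cross-correlate against the excitation of the targeted pigment, and put the steady run through the same calculation. Avoid using an LED drive signal, which may have the opposite sign.
3. Plot each rhodopsin result over the noise, your 0.3 cd/m² result and the same-level L-opsin result multiplied by −1. Score the matches with signed r, since r² rates a mirror image as a perfect match.
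4. Keep only ordinary rod shapes for your curves. Put reversed traces in a separate figure as recorded. Don't turn them over or substitute zeros.
5. On the retained traces, use the first 6 ms as baseline for N1 and the late trough N2. Take P1 from N1, and time everything from zero lag.
6. Correlate the duplicate runs sample by sample. Be especially wary at 2.5 cd/m², where they may barely agree.

A reversal would not by itself mean your calibration is bad, since a small silencing error is unlikely to give so large a signal. Horizontal cell signalling from rods to cones might explain it, but that is unproven, and spectral errors remain possible. Experience elsewhere is mixed, so let step 3 tell you whether it happens on your rig.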